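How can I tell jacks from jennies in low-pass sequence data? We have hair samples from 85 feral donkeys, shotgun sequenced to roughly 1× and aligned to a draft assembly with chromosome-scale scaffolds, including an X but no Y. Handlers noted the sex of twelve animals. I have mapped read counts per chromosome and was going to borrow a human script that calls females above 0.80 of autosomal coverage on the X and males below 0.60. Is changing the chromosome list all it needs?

You also need to check the thresholds against your own animals, and that matters most. They assume that females sit near 1.0 and males near 0.5. With an imperfect reference, both sexes can fall well short. In sheep aligned to Oar_v4.0, for example, females run at about three quarters of autosomal coverage and males a little above 0.4, so the human rule leaves ordinary females unassigned. Incomplete assembly is the suspected reason, and extra reads do not cure a systematic shift.

1. Put every donkey through identical mapping and filtering.
2. Divide each chromosome's read count by its length. Divide the X value by each autosomal value and average those ratios to get Rx.
3. Calculate SE as the standard deviation of the ratios divided by the square root of the number of autosomes used.
4. Draw a histogram of Rx before calling anything, and make sure it has two separate peaks.
5. Run k-means with k = 2. The higher group is XX, even if its centre is far below 1.0.
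6. Choose a female cutoff just below the higher group and a male cutoff just above the lower one, with an unassigned zone between them.
7. Call a jenny when Rx − 1.96 × SE exceeds the female cutoff, and a jack when Rx + 1.96 × SE is under the male cutoff. Leave the others undetermined.

The higher centre should be roughly double the lower, and your twelve recorded animals should land in the matching groups. Those controls become essential if you see only one peak, since k-means will divide even a single-sex sample.

The corresponding cutoffs for sheep on Oar_v4.0 are 0.65 and 0.50, but they are provisional and cannot be assumed to suit donkeys. If your peaks turn out to be near 1.0 and 0.5, the script's defaults will do.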